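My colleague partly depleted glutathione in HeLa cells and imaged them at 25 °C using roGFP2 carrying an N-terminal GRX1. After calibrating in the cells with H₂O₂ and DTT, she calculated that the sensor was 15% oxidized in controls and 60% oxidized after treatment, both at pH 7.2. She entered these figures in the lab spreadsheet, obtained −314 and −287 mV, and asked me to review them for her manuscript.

The usual approach, which this spreadsheet follows, assigns −280 mV to every roGFP2 sensor, and its flaw is that this midpoint describes the unfused protein. People justify it by saying that glutaredoxin only speeds equilibration. That argument covers catalysis, but it overlooks what a tethered domain may do to the stability of the sensor's disulfide. For GRX1-roGFP2, the better working value is about −290 mV.

She should recalculate from each oxidized fraction, OxD:

E = −290 + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7)

Controls then come to −324 mV and treated cells to −297 mV. Both fractions lie within the usable range of roughly 10–90%. Her treatment effect of about 27 mV survives, because the offset cancels within one construct. Her absolute values were about 10 mV too oxidizing, which matters in any comparison with other sensors or publications.

The fusion's midpoint has had little independent confirmation. I would ask her to titrate it alongside free roGFP2 in degassed DTT redox buffers at pH 7.0, and to accept a reproducible separation as real. The manuscript should specify her midpoint and pH.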